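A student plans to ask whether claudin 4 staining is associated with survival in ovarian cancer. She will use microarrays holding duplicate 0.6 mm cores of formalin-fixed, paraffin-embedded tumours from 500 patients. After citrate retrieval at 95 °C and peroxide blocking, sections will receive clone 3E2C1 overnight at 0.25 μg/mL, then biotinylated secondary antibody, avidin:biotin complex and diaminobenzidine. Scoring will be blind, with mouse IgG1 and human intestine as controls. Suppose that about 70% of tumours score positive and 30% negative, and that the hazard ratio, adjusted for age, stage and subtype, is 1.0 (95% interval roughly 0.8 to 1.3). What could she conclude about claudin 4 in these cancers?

Let's ask what could flatten a real association. We are sampling with small cores, so patchy staining could put some tumours in the wrong group and pull the hazard ratio towards one. To hide a strong effect, though, we would need extensive misclassification. Duplicate cores make that unlikely, and we can check how often the pairs agree.

We might also wonder about endogenous biotin, which heat retrieval can expose to the avidin:biotin complex. It would have to turn many negative tumours positive. But it gives cytoplasmic staining, whereas we expect claudin 4 at the membrane, and the IgG1 control on tumour sections would reveal it. Neither concern gives us good reason to distrust the result.

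Now we look at the numbers. We have roughly 350 positive and 150 negative tumours, and an interval running from about 20% lower to 30% higher hazard.

So she can conclude that claudin 4 is detectable in about 70% of these cancers, and that positive staining shows no association with survival after adjustment for age, stage and subtype. A large prognostic effect is unlikely, although a modest one, or one confined to a rare subtype, remains possible. The result leaves open whether claudin 4 matters biologically or would make a useful diagnostic marker or drug target.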